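How far would you trust a rule away from the cases that produced it? In adult rat cortex, slow brain waves flip sign at a depth that makes a handy landmark. In two-week-old pups, immature connections leave a deeper source dominant, so anyone using the adult figure aims the electrode too shallow.

Or take vessel-tracing software trained on eye and chick membrane photographs. Shown fluorescent skin, it can split a thick vessel into many false branches, perhaps because it looks unfamiliar, while still getting total length right. Both rules carry their original subjects with them. That brings me to your plan.

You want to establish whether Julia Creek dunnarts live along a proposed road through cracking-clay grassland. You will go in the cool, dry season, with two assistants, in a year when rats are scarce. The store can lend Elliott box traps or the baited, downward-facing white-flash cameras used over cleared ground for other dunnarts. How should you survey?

The cameras' credentials come from other species, and would lead you to expect those species' rates. The relatives are your adult rats, and plentiful bycatch would reassure you as falsely as the correct vessel length. You could declare occupied habitat empty.

Analogy can't supply the size of the error, but these cameras can detect your species only about a tenth as often per night as box traps, even while recording planigales well. Not everyone finds this, so first alternate both methods on an occupied grid, removing camera bait during trapping.

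Unless that favours cameras, set 100 box traps 50 m apart, baited with peanut butter and bacon, for seven nights. Repeat across sites and sessions, since one session can fail. Use your dunnart detections per trap-night, p, to report 1 − (1 − p)^n for any n trap-nights without a capture. If that chance is low, write "inconclusive".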